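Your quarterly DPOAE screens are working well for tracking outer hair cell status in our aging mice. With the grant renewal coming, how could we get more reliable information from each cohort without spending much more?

The best value is to add outer hair cell counts, because aging mice can keep nearly normal emissions despite substantial loss, especially toward the apex. How much varies by strain, so fix the recorded cochleae at the endpoint, whatever their emissions. Count phalloidin and myosin VI labeled whole mounts from apex to base, against young mice of the same strain at matching places. Until then, report stable screens as maintained emissions, with survival unassessed.

Next, measure DPOAE thresholds from a level series, if you aren't already, since softer tones may reveal deficits that loud ones hide. Step L2 from 20 to 80 dB SPL in 5 or 10 dB steps, with L1 10 dB higher and f2/f1 at 1.2. Five or six frequencies, reaching 32 kHz or above if your probe allows, add only minutes per ear.

A few other changes cost little:

- Check the eardrum and calibrate in the ear each time, because wax, fluid and poor probe fit all mimic aging.
- Keep anesthetic and body temperature consistent, and test groups in mixed order, blinded.
- Refit the probe and repeat in a few mice, so you know how large a real change must be.
- Run the protocol in a small cavity to identify system distortion.
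- Analyze each mouse's trajectory with a mixed model, and keep absent responses as censored values, since dropping them hides the worst ears.

If you can afford another addition, record ABRs under the same anesthetic at the first and last screens, because wave I can reveal neural loss that emissions miss. For the renewal, your existing data already provide the variance for a DPOAE power calculation.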